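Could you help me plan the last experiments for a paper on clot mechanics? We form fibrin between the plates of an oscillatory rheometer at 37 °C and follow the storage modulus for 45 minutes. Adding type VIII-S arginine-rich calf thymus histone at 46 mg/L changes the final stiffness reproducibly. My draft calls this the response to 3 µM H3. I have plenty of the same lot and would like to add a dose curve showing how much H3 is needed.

Your modulus readings arise from a network formed in the presence of every protein in that powder, and the powder is a mixture. Core histones purify together, and H4 is rich in arginine too. Despite its traditional description, type VIII-S is likely to be dominated by H4 and H2 variants, with only a little H3. Your figure of 3 µM assumes pure H3. If H3 were a fifth of the mass, you would have added just 0.6 µM, and the rheometer cannot tell you which histone acted. Here is what I would do.

1. Buy recombinant or individually purified H3 for the dose curve. This is the essential change if H3 is to remain the paper's subject. With that material, 46 mg/L really is about 3 µM.

2. Keep your existing runs, but describe the addition as 46 mg/L mixed core histones and cite the lot. Avoid "H3-enriched" as well. To study the mixture further, run a series up to 100 mg/L against buffer-only clots.

3. Have your proteomics facility analyze a tryptic digest by LC-MS/MS. Ask for totals by histone family, without double-counting shared peptides, and tell them that scant H3 is no reason to reject the run.

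4. Confirm those proportions with purified standards on a quantitative immunoblot or 15% SDS-PAGE. H3 yields small fragments that mass spectrometry can miss. Trust your results over my prediction, since the evidence behind it comes from just one laboratory.

5. Quote individual molarities only afterward, as measured mass fraction × total mg/L ÷ kDa. The divisors are 15.3 for H3, 11.3 for H4 and around 14 for either H2A or H2B.

6. If you want to explain stiffness through fiber diameter, examine treated and control clots by electron microscopy. Don't use diameter or cloudiness to authenticate the reagent, because its effects on both are inconsistent and the reason has not been tested.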